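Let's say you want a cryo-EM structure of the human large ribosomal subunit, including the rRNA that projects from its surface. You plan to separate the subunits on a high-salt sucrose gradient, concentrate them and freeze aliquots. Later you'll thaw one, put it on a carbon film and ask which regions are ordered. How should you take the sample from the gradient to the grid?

Leave sucrose in, all the way through. Concentrate and snap-freeze the stock in about twelve percent, then dilute to 1.2 percent, with 200 nanomolar subunits, for plunging.

I know you've been taught that sugar costs contrast. At this level you can still do better than two ångströms. Cut it right down, and subunits that are stored frozen can aggregate and lose order in their outer rRNA, even on continuous carbon. Your resolution figure won't warn you, because it mostly describes the rigid core. You'll see a beautiful center with fuzzy edges, and you'll be tempted to write a paragraph about dynamics that really describes your preparation.

With sucrose you get fewer clumps, more even ice and a better-ordered periphery, although the L1 stalk and expansion segments stay weaker than the core. Why does it help? Perhaps it keeps particles off the air–water interface, or perhaps it protects the stock. We don't know which stage matters, and the evidence is limited to salt-washed HeLa subunits. So when you start on a similar particle, keep sucrose in the stock and put a grid at about one percent into your first screen.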